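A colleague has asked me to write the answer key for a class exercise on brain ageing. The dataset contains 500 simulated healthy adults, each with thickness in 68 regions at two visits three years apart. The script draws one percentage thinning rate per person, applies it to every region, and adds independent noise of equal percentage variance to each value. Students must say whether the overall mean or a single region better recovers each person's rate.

With real scans I would hesitate to favour the mean. Regions thin at partly different rates within a person, so averaging removes true slope variance along with error, and reliability improves little.

This script, however, gives all of a person's regions the same rate. Averaging leaves that signal intact while dividing the independent error variance by 68. The usual reasoning holds, and I need no outside cohorts. I'll average the regional percentage changes, divide by three years, and mark the overall mean as the correct answer.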